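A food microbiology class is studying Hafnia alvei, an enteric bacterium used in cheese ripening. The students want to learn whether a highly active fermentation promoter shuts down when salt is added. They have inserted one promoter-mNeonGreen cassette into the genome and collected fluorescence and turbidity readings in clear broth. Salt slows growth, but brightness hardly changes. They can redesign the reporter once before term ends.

The cassette is present in just one copy, which limits how much protein the students can afford to destroy.

**1. How should they redesign the reporter, and why?**

They should append the ssrA tag ASV. Stable fluorescent protein conceals a shutdown, particularly when slow growth reduces dilution, so some degradation is needed. AAV looks attractive because it ranks between ASV and the faster LVA, but its record comes mainly from GFP on plasmids. In the genome it can abolish detectable fluorescence even with a powerful promoter, probably by clearing the limited protein before maturation. Tags also hit mNeonGreen harder than many other fluorophores. With ASV, a fair first guess is a little more than half the original brightness and an hour's half-life.

**2. How should they test the new strain?**

First, confirm that the host has ClpXP, which both ASV and AAV need. Second, measure the strain beside nonfluorescent Hafnia and the untagged insertion at the identical position. If tagging alone removes the signal, reduce degradation or increase expression. Third, establish sensitivity to chloramphenicol and spectinomycin, stop translation with both, and take readings ten minutes apart for three hours. Fourth, calculate for each strain:

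N = (fluorescence − background) / optical density

The half-life is the time at which N(tagged)/N(untagged) falls to half its initial value. Finally, repeat in each relevant growth phase, with and without salt, and verify that fluorescence drops after a known transcriptional shutoff.

**3. Why can't they simply assume the one-hour figure?**

Its support is limited, other laboratories have had mixed outcomes, and turnover depends on species and expression level. It may not apply during long starvation. Changing the fluorophore would change it too: others generally fade more slowly with ASV, and slow-maturing mScarlet-I may even brighten just after translation stops.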